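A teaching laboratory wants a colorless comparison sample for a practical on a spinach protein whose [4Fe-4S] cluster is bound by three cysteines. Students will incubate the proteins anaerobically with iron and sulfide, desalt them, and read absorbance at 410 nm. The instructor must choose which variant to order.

**What is the usual choice, and why might it fail?** Usually one cysteine is replaced, but reconstitution can refill that weakened site, restoring almost full color.

**How would the instructor detect this?** She should divide the variant's A410/A280 by wild type's, before and after reconstitution. A low value rising toward one indicates refilling. Few examples are known, so a pilot is worthwhile.

**What should she order?** The triple substitution is the best candidate blank. She should check its folding and reconstituted background, using singles and doubles to confirm progressive loss.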